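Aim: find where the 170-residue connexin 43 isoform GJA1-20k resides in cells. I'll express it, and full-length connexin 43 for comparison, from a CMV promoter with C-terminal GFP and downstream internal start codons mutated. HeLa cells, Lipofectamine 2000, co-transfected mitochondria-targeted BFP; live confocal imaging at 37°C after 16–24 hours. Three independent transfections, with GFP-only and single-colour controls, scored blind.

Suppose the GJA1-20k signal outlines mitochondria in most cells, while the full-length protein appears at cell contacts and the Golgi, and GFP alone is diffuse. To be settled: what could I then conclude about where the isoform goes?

Let's start with what the green signal represents. It reports anything carrying GFP, so shorter translation products could mislead us, but we have mutated the downstream starts. Free GFP released by cleavage would look diffuse, like our control. Bleed-through from BFP is covered by the single-colour samples, and it would reproduce the matrix pattern, whereas we see outlines around it.

Next we ask whether the tag or the methionine substitutions could create the targeting. They would have to give this fragment a mitochondrial affinity that it otherwise lacks. GFP alone shows none, and the similarly tagged and mutated full-length protein reaches the Golgi and cell contacts, as connexin 43 should. An effect peculiar to the short fusion remains possible, but nothing here points to it.

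Then we have CMV-driven expression. An abundant protein with a short hydrophobic segment can spill onto membranes that it normally seldom visits. For that to explain our result, the outlines would have to be a product of excess protein, and we would expect them mainly in the brightest cells, probably with other membranes labelled too. A distinct pattern in most cells, across transfections that naturally span a wide expression range, makes that less likely. We can check the dimmest cells in the images we already have.

So we can conclude that GJA1-20k, expressed as a GFP fusion in live HeLa cells, localises preferentially to mitochondria, unlike full-length connexin 43, and that this most likely reflects the isoform's own targeting. The outlines suggest association with the mitochondrial surface, although confocal imaging cannot separate the outer and inner membranes or establish insertion. Showing the same distribution for endogenous protein in other tissues would be a further experiment.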